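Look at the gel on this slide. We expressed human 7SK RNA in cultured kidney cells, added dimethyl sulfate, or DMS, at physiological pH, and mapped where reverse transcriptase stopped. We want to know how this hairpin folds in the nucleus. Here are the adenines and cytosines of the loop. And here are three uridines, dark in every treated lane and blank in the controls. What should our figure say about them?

It should show all three, labeled as possible pseudouridines. Sequencing reads pseudouridine as U, yet DMS appears to attack it more readily. Erase those bands and you lose that clue. Draw an exotic fold and you may be explaining the wrong thing.

The evidence is thin and varies between labs, so test it yourselves. Treat fresh cellular RNA with CMCT, strip the ordinary G and U adducts with alkali, and look for stops that require CMCT. Those are probably pseudouridines. Where a uridine tests negative, you can start considering local structure.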